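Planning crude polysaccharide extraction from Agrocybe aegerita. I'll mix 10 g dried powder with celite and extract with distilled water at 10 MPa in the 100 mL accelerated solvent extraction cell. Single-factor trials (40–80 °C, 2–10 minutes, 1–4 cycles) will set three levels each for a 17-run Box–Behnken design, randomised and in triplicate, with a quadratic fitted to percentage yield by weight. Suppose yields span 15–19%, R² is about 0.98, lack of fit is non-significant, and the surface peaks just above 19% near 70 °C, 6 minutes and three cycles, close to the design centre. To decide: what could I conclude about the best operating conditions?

The balance responds to everything in the dried product, including glucans, co-extracted protein, pigments and salts, along with mannitol and trehalose unless ethanol precipitation removes them. An extract with no polysaccharide would still have a weight, so 19% is not a measure of pure polysaccharide. However, the stated target is crude yield, and hot water does extract mushroom polysaccharides. Celite is insoluble and should stay behind the cell filter. Composition would need separate sugar and protein assays only if purity were being claimed.

A second concern is that a quadratic fitted to 17 runs could misplace the peak or overstate its height. The model has ten coefficients, leaving seven residual degrees of freedom, normally three for lack of fit and four for pure error. If the settings had no effect, the expected R² would be only about 0.56, so 0.98 is well beyond what fitting noise would give. With yields spanning four percentage points, it implies residual scatter of roughly 0.2–0.3 points. Serious bias would require a sharp feature between the tested settings, which is unlikely for smooth dissolution and diffusion, and the lack-of-fit test gives no hint of a wrong shape. The optimum also lies beside the replicated centre, where the yield has effectively been measured already. Any prediction error is probably a few tenths of a point, too small to change the choice.

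The supported conclusion is that about 70 °C, 6 minutes and three cycles at 10 MPa are the best conditions for crude yield within the ranges tested, and should give about 19%, or 1.9 g from 10 g of powder. The surface is flat near its peak, so small departures in temperature or time should cost little. A confirmation extraction at those settings should agree closely with the prediction.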